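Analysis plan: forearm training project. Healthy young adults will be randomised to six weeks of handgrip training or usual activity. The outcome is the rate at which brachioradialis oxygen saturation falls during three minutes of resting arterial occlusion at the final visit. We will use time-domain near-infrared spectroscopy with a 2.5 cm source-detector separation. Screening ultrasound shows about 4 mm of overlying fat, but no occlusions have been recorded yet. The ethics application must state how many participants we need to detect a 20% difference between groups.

Sample size depends on the absolute difference sought, so we must first establish the control slope on our instrument.

1. We will assume a fall of 4 percentage points per minute, with 3 to 5 being typical for this configuration. Oxygen-consumption calculations or clinical continuous-wave oximeters can suggest about 2.5 times that rate. However, reported saturation depends on the sampled volume and algorithm, and the ability to sense deeper does not guarantee a steeper fall.

2. The target difference is therefore 0.20 × 4 = 0.8 points per minute. Treating 3 to 5 as the interquartile range of a normal distribution gives a provisional standard deviation (SD) of 2/1.35, or about 1.5.

3. For 80% power and a two-sided 5% test, each group needs approximately 16 × SD² / difference², which rounds up to 57 before dropouts. Assuming 10 points per minute with the same SD would give only nine per group, leaving us badly underpowered.

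4. We will pilot the protocol and update both slope and SD before fixing recruitment, because the planning values rest on limited evidence from one instrument design. We expect a baseline near 70%, a minimum near 70 − 4 × 3 = 58% if the slope persists, and recovery at about 1 point per second followed by an overshoot.

5. Operators will keep to the same muscle and record fat thickness, since both can affect the slope. They will confirm occlusion by loss of the finger pulse. A shallow trace alone will not justify exclusion.

6. We will fit desaturation over the first minute and reoxygenation from release to the baseline crossing, after checking for clipping.

7. All visits will use one instrument. Before pooling data from any replacement, we will plot paired differences against paired means throughout the test, since similar baselines can conceal very different slopes.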